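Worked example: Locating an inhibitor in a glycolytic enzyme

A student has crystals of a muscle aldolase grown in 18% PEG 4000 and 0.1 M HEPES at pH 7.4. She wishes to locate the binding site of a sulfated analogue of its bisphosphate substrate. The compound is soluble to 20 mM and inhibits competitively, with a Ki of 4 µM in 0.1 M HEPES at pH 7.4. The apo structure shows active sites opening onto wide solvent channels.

Highly charged analogues sometimes fail in soaks because their affinity depends steeply on pH, and the crystals were grown far from the pH at which they bind well. In those cases, inhibition is measured across a pH range and the crystals are moved accordingly. Here, however, the micromolar Ki was obtained in the same buffer and at the same pH as crystal growth. An ordinary soak in mother liquor is appropriate.

At a ligand concentration of 2 mM, the estimated occupancy is [L]/([L] + Ki) = 2000/2004, or above 99%. This is an upper estimate, but a concentration five hundred times Ki leaves ample room for somewhat weaker binding in the lattice.

The student should prepare mother liquor containing 2 mM compound, confirm that it remains at pH 7.4, and soak several crystals for roughly 10–30 minutes. She should then pass them through the same solution supplemented with about 20% glycerol and cool them in liquid nitrogen. After data collection, she can build the inhibitor where an omit map supports the complete molecule.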